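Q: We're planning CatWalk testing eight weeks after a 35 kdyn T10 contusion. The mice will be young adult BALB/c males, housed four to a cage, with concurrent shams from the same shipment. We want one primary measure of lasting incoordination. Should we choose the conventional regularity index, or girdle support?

Best answer: You're trusting a single inbred line to supply normal walking, so it is fair to ask whether it does. Established lines can lack the very function being measured. The reference strain of the bacterium Gardnerella vaginalis, for example, secretes no detectable formate although its relatives do, probably because of a broken gene.

For that kind of problem to hide your injury, step order would have to be poor beforehand. It is in A/J mice, whose shams score near 50%. That is probably why the index misses their mild contusions, and girdle support, followed by four-paw support, serves them better.

But yours are BALB/c. Their shams score around 80–90%, and the index does detect this injury in males at eight weeks. Use regularity index, average at least three uninterrupted crossings per mouse, and compare with your shams as planned.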